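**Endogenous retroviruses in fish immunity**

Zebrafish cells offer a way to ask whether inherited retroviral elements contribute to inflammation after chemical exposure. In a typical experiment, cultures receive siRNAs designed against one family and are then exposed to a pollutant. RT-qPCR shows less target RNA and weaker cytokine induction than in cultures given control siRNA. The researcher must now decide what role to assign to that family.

Before assigning any role, measure about five additional expressed or inducible families, deliberately including distant ones. Interferon and NF-κB can activate retroviral promoters, so a knockdown that dampens signaling might lower families that no sequence search would flag. Support is sparse, and each system needs its own test.

Assay exposed and unexposed cultures, calculating 2^(−ΔΔCt) relative to reference genes and control siRNA. Where several families decrease, ascribe the phenotype to that wider reduction. Specificity extends only to tested families whose confidence intervals exclude an important decrease.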